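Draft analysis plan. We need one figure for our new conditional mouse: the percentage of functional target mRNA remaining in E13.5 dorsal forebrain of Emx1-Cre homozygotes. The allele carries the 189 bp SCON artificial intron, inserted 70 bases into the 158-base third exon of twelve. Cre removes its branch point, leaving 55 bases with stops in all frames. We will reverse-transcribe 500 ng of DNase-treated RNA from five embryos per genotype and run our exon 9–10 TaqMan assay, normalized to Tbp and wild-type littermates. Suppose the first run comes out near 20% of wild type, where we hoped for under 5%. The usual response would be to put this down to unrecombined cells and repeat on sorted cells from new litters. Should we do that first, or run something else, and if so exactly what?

Unrecombined cells are plausible, since our dissection will include vessels, microglia, incoming interneurons and perhaps meninges, all outside the Emx1 lineage. But before blaming them, we should ask whether the 20% is functional message at all. Genomic DNA is an unlikely source after DNase with an assay spanning exons, and a Tbp shift would need to be about fourfold to turn 5% into 20%.

What does exon 9–10 actually count? It tracks functional message when every transcript is intact, or when disabled transcripts disappear. Our allele leaves the promoter and those exons in place, so the signal falls only as far as nonsense-mediated decay removes the RNA. Stops in exon three of twelve should trigger decay, but decay is often incomplete. We could therefore have perfect recombination and still read 20%, even in sorted cells.

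Could altered splicing rescue the message? The insertion divides exon 3 into pieces of 70 and 88 bases. Retaining the 55-base remnant introduces stops. Splicing from its surviving donor straight to exon 4, an event on which labs' results are mixed, drops 88 bases, and skipping the whole exon drops 158. Neither is a multiple of three, so both shift the frame. None of these obvious products encodes the normal protein, yet our assay counts them all.

What distinguishes functional RNA is the exact join between bases 70 and 71, present in wild type and restored by splicing of the unrecombined allele. We can measure that in the cDNA we already have. If it comes out below 5%, most of our residual signal was disabled RNA. If it stays near 20%, intact message really remains, and sorting becomes worthwhile. We cannot yet predict which, but we can be confident that exon 9–10 alone cannot supply our figure.

So we hold off on new litters and run a TaqMan assay with a forward primer in exon 2, a probe centered on that join and a reverse primer in the 88-base piece. We first check on synthetic templates that it amplifies the intact sequence efficiently and gives no signal with the remnant retained. That result, normalized to Tbp and wild-type littermates, is the percentage we report.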